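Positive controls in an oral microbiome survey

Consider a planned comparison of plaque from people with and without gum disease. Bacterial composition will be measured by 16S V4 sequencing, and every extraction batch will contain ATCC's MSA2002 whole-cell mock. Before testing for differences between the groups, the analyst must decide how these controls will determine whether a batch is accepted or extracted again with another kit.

A rule that rejects every batch with a mismatched control can waste irreplaceable plaque. MSA2002 has at least one lot in which *Bacillus* takes far more than its calculated 6% of V4 reads, reaching about a third with certain kits. The excess persists across extraction methods and software, even though those methods reproduce the ZymoBiomics cell mock to within threefold per genus.

The controls should therefore be interpreted through a small comparison made beforehand. Extract both suppliers' mocks in duplicate with the intended kit and each alternative. Derive expected profiles from the certificates and 16S copy numbers. When all kits distort one mock severely and alike, describe the distortion in the methods and base a provisional ranking on the remaining mock. In other circumstances, both contribute.

Lysis should not be adjusted merely to bring *Bacillus* down, since a better match need not mean better recovery from plaque. A genus that disappears altogether still calls for a look at the primers and pipeline.

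For this survey, carry both mocks in each batch, and do not order re-extraction solely for an ATCC *Bacillus* excess that every kit shares.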